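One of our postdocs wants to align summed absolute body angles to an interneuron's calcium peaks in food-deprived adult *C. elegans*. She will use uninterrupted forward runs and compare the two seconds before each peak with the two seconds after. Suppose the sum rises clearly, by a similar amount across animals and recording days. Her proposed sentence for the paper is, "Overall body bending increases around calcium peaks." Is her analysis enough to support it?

A crawling worm's posture contains both regular undulation and turning, and their amplitudes can move in opposite directions while total bending stays nearly level. This happens on average around DVA calcium peaks in food-deprived adults moving forward. Someone facing a level total therefore needs to rebuild posture from its first two principal components and from the remainder, and examine each amplitude before saying that nothing changed.

Here, however, the total itself rises clearly and reproducibly, and the sentence claims only that overall bending increases. The measure fits the claim. Splitting the posture could show which kind of bending is involved, but no outcome of that split could remove the rise in the original angles.

Her routine calculation is the right one. She should take the after-minus-before difference at each peak, average those differences within each worm, and report the mean and its uncertainty across worms. Her wording properly describes an association without saying that the neuron causes it. She should run the analysis as planned and keep the sentence.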